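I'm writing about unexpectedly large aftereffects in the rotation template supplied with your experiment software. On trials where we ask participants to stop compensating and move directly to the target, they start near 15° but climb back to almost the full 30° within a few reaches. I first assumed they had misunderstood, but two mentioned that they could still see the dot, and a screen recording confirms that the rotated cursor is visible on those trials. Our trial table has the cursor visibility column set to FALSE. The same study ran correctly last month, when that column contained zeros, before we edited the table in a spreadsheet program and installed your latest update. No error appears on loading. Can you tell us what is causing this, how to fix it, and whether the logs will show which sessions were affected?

Most likely, FALSE is being read as text. Many languages treat any nonempty string as true, so the cursor appears without an error. The rotated feedback then prompts participants to compensate again, explaining the climb from 15° to 30°. The other possibilities are that the spreadsheet altered the column header or that the update changed how the column is read, leaving the cursor at a visible default.

To tell these apart, run a few trials in the current version with last month's untouched table, then with a copy containing just one zero changed to FALSE in a plain text editor. If only that trial wrongly shows the cursor, replace FALSE and TRUE with 0 and 1 throughout your table. If both files work, compare your edited table with the original for changed headers, stray spaces or delimiters. If even the old table fails, reinstall the previous version and report the fault with both tables and your recording. Before resuming, watch a no-feedback block yourself, including the end of each reach, and check any other TRUE/FALSE columns.

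I can't confirm what your logs record, but they may simply copy FALSE from the table even when the cursor was drawn. Cursor coordinates are also inconclusive because they can be saved while it is hidden. Unless there is a record of the actual display state, identify sessions by their table and software version, or by the edit and update dates, and treat all those run with the faulty combination as affected. Use the climb toward 30° only as a cross-check, since excluding people by their results would bias the sample.

Some data should be salvageable. Learning trials before the first faulty trial are usable, provided any no-feedback baseline trials didn't matter to your measure. The first aftereffect reach may also be usable if you take its direction about 100 ms after movement onset, before visual corrections. Later reaches are not clean aftereffects.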